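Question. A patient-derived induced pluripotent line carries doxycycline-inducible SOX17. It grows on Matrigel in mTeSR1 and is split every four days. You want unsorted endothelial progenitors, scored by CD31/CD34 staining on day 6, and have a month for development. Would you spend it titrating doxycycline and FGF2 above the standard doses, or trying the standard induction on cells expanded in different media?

Model answer. The first option varies the treatment while taking the preceding growth for granted. Yet living material brings its past into a procedure, because physiological states outlast the conditions that create them. Yeast kept longer in slow continuous culture, for unknown reasons, can survive later near-starvation less well, despite having reached nominal steady state.

Here the relevant past is expansion in mTeSR1. If that limits conversion, every dose could give mediocre purity, and the patient's cells would be wrongly labelled poor converters.

I would take the second option. Maintenance medium affects SOX17/FGF2 programming: adaptation to albumin-free E8 gives about 90% CD31+CD34+ cells, against roughly 50–65% without it. The cause is unknown and the evidence covers one embryonic line, so a gain in this line is only a suspicion. I would split the stock between mTeSR1 and E8 for three passages, then induce both with 500 ng/mL doxycycline, replate on day 2 and add 25 ng/mL FGF2. If the advantage transfers, the E8 cultures should be purer on day 6, and I would bank cells in E8.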